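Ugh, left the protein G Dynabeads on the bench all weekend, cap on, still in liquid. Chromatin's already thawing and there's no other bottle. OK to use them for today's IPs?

Yes, go ahead. Protein G Dynabeads should be fine after a weekend at room temperature. Drying out and freezing are what really damage them, and yours stayed wet.

Keep the chromatin on ice, resuspend the beads thoroughly, and wash and use your usual volume. As long as they disperse evenly and clear on the magnet, there's no need to change anything. Adding extra mostly adds background.

If you normally include a positive control antibody or a known target in the qPCR, that will confirm recovery. Put the bottle back upright at 4°C and keep using it.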